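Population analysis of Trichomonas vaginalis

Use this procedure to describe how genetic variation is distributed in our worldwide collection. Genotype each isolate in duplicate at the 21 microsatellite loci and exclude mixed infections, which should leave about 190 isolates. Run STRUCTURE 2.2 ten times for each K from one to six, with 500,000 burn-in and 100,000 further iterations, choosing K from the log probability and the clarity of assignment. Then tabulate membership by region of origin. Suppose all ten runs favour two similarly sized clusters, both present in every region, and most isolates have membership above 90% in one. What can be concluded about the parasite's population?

The sampled population consists of two genetically distinct types, about equally common overall and both distributed across all the regions studied. Its main genetic division is therefore not geographic.

STRUCTURE divides isolates into however many groups it is given, and it assumes that loci are independent within each, which a parasite with clonal reproduction may not satisfy. It is reasonable to ask whether the model alone could have made these clusters, but the pattern argues against that. A freely mixing population forced into two groups usually gives memberships near 50%, while a geographic gradient gives many intermediate isolates and clusters that follow location. Here, most isolates exceed 90% membership and both types occur in the same regions. Such sharp assignment requires alleles at many loci to differ consistently between the groups. Clonal descent could help maintain those differences, but they would still be real features of the genotypes.

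A single population was also among the options tested and was not favoured. Agreement across ten long runs shows that the solution is stable, while duplicate genotyping and removal of mixed infections limit errors in the input.

Report the two types with their proportions in each region, and list isolates with intermediate membership separately. The result describes the main division in the population without establishing its cause or implying that the types are separate species.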